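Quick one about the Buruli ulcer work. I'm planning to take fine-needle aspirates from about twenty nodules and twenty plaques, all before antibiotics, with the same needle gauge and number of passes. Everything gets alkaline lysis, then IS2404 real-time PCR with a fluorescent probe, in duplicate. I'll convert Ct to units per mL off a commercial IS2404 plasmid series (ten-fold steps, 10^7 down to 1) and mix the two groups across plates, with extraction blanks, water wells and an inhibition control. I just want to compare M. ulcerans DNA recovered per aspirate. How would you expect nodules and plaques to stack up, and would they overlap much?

Your assay responds to IS2404 copies that reach the tube, whether from live bacilli, dead ones or free DNA. With roughly 200 copies per genome, a few organisms give a signal, and human DNA should give none. Other mycolactone-producing mycobacteria carry the element but are implausible in these lesions. Your blanks and inhibition control cover the main ways of adding or hiding signal.

The plasmid could amplify differently from genomic DNA in a crude lysate. However, a constant offset cancels between groups, and a slope mismatch mostly stretches or compresses the difference. Efficiencies of 90% and 100% would distort a true tenfold difference by only about 20%. That limits absolute counts but would not reorder the groups, particularly as both are similar material mixed across plates.

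Needle placement matters more. M. ulcerans lies in patchy extracellular clumps in necrotic subcutaneous fat, and a needle samples a tiny volume. A plaque may contain more bacteria overall because it is larger, without being any richer along the needle track, while the centre of a nodule can be heavily loaded. Hitting or missing a clump could plausibly change recovery a hundredfold. Even with no difference between lesion types, you would therefore see two wide distributions whose medians could sit severalfold apart by chance.

I would expect most aspirates from true Buruli lesions to be positive, with each group spanning several orders of magnitude, extensive overlap and no clear separation. Plaques might run somewhat higher, but I wouldn't count on it. Assuming a standard deviation of roughly one log, twenty per group would reliably detect only a difference approaching tenfold. Go ahead as planned, keep resuspension and extraction volumes fixed, and convert to copies per aspirate. Compare on a log scale, retaining negatives as below detection, and report the result as DNA recovered, since it won't measure total lesion burden.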